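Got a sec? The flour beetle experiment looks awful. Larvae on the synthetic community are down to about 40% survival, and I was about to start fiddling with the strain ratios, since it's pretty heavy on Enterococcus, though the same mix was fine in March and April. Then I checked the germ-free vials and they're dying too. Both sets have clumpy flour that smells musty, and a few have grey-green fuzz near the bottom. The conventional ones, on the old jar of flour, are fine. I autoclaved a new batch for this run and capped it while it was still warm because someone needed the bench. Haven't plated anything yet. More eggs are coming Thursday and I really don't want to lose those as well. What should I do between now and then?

Leave the strain ratios alone. My bet is that capping the flour warm trapped condensation and it has gone mouldy, since the germ-free larvae are dying too and the mix worked before. Live mould also means that either the cycle didn't sterilise the flour or spores got in afterwards. Less likely are heat damage to the flour or harsh egg sterilisation, though neither explains the fuzz.

1. Today, bag the affected vials and write off this run. Open them only in a biosafety cabinet, as the mould could be Aspergillus. Move the conventional stock away, clean the incubator and check its humidity.

2. Plate unused new flour, old flour, a bad vial, your inoculum and any yeast supplement on PDA at 25 to 28 °C and LB at 30 °C. Read them daily for a week. Growth from unused new flour implicates the batch, while growth only from vials points to eggs or handling. Restart the inoculum from frozen stocks if it's contaminated.

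3. Autoclave fresh flour on your March settings, typically 121 °C for 20 to 30 minutes, in layers about 1 cm deep. Dry it overnight at 50 to 60 °C under a breathable cover, and cool it completely in the hood before capping. It should pour freely.

4. Split it into fresh sterile vials, plate a sample and put one vial in the incubator to check for clumping. Do this early, because mould can take three to five days to show.

5. On Thursday, set aside 20 to 30 eggs for each of four groups: sterilised and untreated eggs, each on old and remade flour. Deaths that follow the remade flour suggest heat damage, so add sterile yeast at 5% or switch to irradiated flour. Deaths that follow sterilisation mean checking bleach strength and rinses.

If the flour isn't ready, hold the eggs at about 25 °C to slow hatching by a few days, and sterilise them just before use.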